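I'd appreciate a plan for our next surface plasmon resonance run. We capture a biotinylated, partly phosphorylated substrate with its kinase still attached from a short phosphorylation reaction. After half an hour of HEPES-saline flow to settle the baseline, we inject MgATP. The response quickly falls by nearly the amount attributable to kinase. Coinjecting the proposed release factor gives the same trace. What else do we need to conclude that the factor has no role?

Most people would try more release factor first, but no dose can accelerate a step that has already happened. Your baseline period is a long wash that may carry away the ADP left by catalysis. If the factor promotes ADP departure, an emptied kinase will respond to ATP without it.

Add 10 mM MgCl₂ and 10 µM ADP to the running buffer after capture. Extend this exposure until the ATP-only loss reaches a minimum. Then inject buffer, 100 µM ATP, factor, or ATP with factor, using fresh complex each time. Include the same ADP and magnesium in every sample, and allow no nucleotide-free gap between injections. ADP competes with ATP, so titrate their ratio and then hold it fixed.

Subtract reference responses, scale to the starting kinase signal, and compare with runs lacking ADP. Slower release that the factor reverses supports regulation. The instrument is following protein mass, so confirming exchange requires a direct ADP dissociation assay. If ADP makes no difference, consider absent partners, membranes or phosphatases.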